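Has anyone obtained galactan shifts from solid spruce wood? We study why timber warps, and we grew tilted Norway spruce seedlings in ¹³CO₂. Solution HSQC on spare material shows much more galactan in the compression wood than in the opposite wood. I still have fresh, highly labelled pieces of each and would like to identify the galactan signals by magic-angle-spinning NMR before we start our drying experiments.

Check how mobile your galactan is first, because the evidence for this advice comes from severe compression wood in one pine species. Compare a 1D cross-polarisation (CP) spectrum with direct-polarisation spectra at 2 s and 20 s delays. If sharp galactan lines are favoured at 2 s, direct-polarisation INADEQUATE is appropriate.

They may well stay broad. Compression-wood galactan tends to be rather rigid and disordered even when fresh, so mobility selection and INADEQUATE separate it poorly from cellulose.

In that case, collect matching 2D CP proton-driven spin diffusion spectra of your two tissues. Use 30 ms mixing, which mainly connects carbons of the same residue. Pull out the galactose C4 rows at 78.5 ppm (4-linked) and 69.5 ppm (terminal). From each compression-wood row, subtract the corresponding opposite-wood row, scaled initially so that cellulose at 89 ppm matches between spectra. This suppresses the shared background.

Try several scale factors and look for a complete galactose pattern at unchanging positions. The result gives assignments only, since opposite wood has some galactan and a different polymer composition.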